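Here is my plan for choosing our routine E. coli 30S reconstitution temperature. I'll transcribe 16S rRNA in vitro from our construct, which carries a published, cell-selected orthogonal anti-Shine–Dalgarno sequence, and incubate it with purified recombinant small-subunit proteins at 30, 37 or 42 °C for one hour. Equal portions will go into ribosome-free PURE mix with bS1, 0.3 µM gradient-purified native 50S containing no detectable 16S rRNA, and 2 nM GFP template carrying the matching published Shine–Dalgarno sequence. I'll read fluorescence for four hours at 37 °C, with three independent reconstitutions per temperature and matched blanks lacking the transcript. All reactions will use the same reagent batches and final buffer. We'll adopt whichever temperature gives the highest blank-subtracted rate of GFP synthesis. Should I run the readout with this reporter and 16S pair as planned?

A pair selected in cells earned its orthogonality amid thousands of competing messages. PURE mix has no such competition, and wild-type ribosomes may translate a reporter there that they would largely ignore in a cell, though some labs see such leak and others detect none. If native 30S subunits were present, they could therefore make GFP that had nothing to do with your reconstitution.

But where would they come from? The mix is ribosome-free, the small-subunit proteins are recombinant, and the likeliest source, the native 50S, contains no detectable 16S rRNA. Any trace below detection would also be in the blanks lacking transcript, so its contribution is measured and subtracted. Your comparison hardly depends on the reporter rejecting wild-type subunits. It needs your own subunits to initiate on it, and the complementary sequences should pair in a tube as they do in a cell, with bS1 and the initiation factors supplied. Even if this pair initiates less efficiently than the wild-type one, all three temperatures share that handicap.

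Unmodified 16S transcripts assemble less efficiently than native rRNA, so the signal may be modest. However, four hours of GFP accumulation over a low background gives you a reasonable chance of measuring it, and a failure would be obvious against the blanks. Some assembly may also continue during the 37 °C readout and narrow the differences. That would matter if you were measuring assembly kinetics, but you are choosing the preparation that works best in translation, and any recovery during translation is part of that performance. Shared batches and final buffer leave reconstitution temperature as the only systematic difference, while independent triplicates will show whether a lead exceeds the scatter between preparations.

I can't predict how bright the reactions will be, or whether one temperature will win clearly, but I am confident that signal above these blanks will reflect your reconstituted subunits. Changing the pair or testing its orthogonality separately would cost time without improving this choice. Yes, run the readout with this reporter and 16S pair as planned.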